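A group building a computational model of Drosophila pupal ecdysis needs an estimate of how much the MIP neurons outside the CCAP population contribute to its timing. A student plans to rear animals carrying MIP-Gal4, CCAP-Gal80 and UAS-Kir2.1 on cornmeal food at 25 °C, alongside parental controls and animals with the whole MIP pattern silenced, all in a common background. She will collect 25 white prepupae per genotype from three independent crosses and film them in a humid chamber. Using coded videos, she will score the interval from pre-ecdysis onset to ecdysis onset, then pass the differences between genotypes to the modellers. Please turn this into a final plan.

The estimate depends on CCAP-Gal80 fully protecting the neurons that express both CCAP and MIP. That is plausible, but nothing in the plan establishes it. Gal80 must arrive early enough and in sufficient quantity in every overlapping cell, and even modest residual Kir2.1 could reduce firing. Because CCAP neurons strongly influence pupal ecdysis, a few unprotected cells could shift the interval, and the model would assign their effect to the other MIP neurons. The behavioural controls cannot expose this, since similar results with and without Gal80 could mean either that the other neurons matter greatly or that Gal80 failed.

Other concerns are less serious. The common background and parental controls address insertion effects, independent crosses reveal vial effects, and coded videos limit scoring bias. White prepupae provide tight staging, and an interval between two behavioural onsets is fairly insensitive to collection time. Lifelong silencing could allow compensation, which limits the estimate to the effect of chronic loss. However, adding temperature-sensitive Gal80 would require a shift that itself changes timing, so it is hard to justify here.

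The experiment should proceed with a direct check of the subtraction before filming. The student should dissect about six to ten nervous systems per silenced genotype shortly before pupal ecdysis, stain for CCAP, and detect Kir2.1 through its GFP tag, or through a UAS-GFP reporter if it is untagged. Overlapping cells should be labelled without Gal80 and unlabelled with it, while the remaining MIP neurons stay labelled. If so, she can film and score the 25 animals per genotype as planned and give the modellers the differences from parental controls with confidence intervals. If CCAP cells remain labelled, the Gal80 line needs strengthening or replacing before any difference is attributed to neurons outside that population.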